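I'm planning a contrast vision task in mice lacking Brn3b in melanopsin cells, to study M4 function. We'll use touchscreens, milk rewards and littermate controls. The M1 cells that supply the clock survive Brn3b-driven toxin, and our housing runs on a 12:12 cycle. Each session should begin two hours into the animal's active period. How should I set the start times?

Timing both groups by the room lights would assume normal clock input, on the evidence that some cells don't die. But an absent downstream consequence can conceal real activity. A repaired protease can cut its substrates yet fail to take up the probe meant to reveal it, possibly because binding has changed.

Your M1 survivors similarly contain some Brn3b, probably with too little locus activity for the toxin to kill. Although they express least, deletion shrinks them along with M2 and M4, and entrainment weakens. Onsets come earlier and vary more, so a timing difference could pass for a visual one.

First record wheel running for three weeks at 100 lux on your cycle. Use the last eight days to find each mouse's mean onset and its scatter. Start sessions two hours after that mean, and keep logging onsets on test days.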